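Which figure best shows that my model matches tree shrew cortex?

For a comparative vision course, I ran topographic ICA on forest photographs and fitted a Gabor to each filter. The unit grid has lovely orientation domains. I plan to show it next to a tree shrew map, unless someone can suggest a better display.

Plot each well-fitted unit at its Gabor center in the image patch, colored cyclically by orientation, without smoothing, and judge that map. The grid can represent cortex only if it is smoothly retinotopic, and topographic ICA is only locally so. Distant clusters can cover one location with orthogonal orientations, so expect your domains to dissolve into salt-and-pepper. Test whether similar orientations cluster there more than they do after shuffling orientations among the same centers. If they do not, the lovely grid does not establish a match with the tree shrew.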